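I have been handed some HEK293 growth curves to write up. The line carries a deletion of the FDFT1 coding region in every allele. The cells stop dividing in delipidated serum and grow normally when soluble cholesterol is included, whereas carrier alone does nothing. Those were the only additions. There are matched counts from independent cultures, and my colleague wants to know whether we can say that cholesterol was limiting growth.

A rushed account of a cholesterol rescue can claim that the product was replaced when the inhibition was actually lifted. That is a concern with 25-hydroxycholesterol, because adding soluble cholesterol alongside it can bring SREBP-2 target transcripts back. In that experiment I would want those genes measured in the rescued cells before interpreting anything.

Could the block lift here? These cultures received no oxysterol for cholesterol to counteract, and they lack the gene for squalene synthase. Whatever SREBP-2 does, it cannot restart sterol synthesis without that enzyme. A transcript panel would not change my reading, so I will analyse the curves as usual.

For each culture I will calculate population doublings as log2(final count/starting count) over the same interval. I will then subtract the carrier value from its matched cholesterol value and plot those differences with their mean and confidence interval. The carrier control already addresses the delivery agent.

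I can tell my colleague that cholesterol supply limits growth of this knockout line in delipidated serum.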